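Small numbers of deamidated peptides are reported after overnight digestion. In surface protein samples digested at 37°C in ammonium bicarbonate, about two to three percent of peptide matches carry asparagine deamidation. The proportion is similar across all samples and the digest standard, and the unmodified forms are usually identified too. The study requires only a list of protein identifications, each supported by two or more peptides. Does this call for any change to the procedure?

No change is needed. Deamidation in two to three percent of peptide matches is ordinary for an overnight digest at 37°C in ammonium bicarbonate, where the mildly alkaline conditions promote it, particularly at asparagine followed by glycine. The similar level in the digest standard points to routine preparation chemistry, and since the unmodified forms are usually identified too, the protein list should be essentially unaffected.

Keep asparagine deamidation as a variable modification in the search, with the usual 1% false discovery rate. When applying the two-peptide rule, count distinct sequences, so that the modified and unmodified forms of one peptide count only once.

A shorter digest or lower pH would be worthwhile only if a later study set out to measure deamidation itself or used it to map glycosylation sites.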